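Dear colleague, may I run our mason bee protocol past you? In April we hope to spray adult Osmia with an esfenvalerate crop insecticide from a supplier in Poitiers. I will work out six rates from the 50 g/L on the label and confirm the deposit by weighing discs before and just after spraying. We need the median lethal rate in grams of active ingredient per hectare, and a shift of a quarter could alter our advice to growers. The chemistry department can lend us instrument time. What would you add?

Your discs will show how much liquid lands, but the amount of esfenvalerate in it rests entirely on the label. Crop insecticides and fungicides from French suppliers assay at about 25% below to 40% above their stated strength. If your bottle is weak, the bees will seem more tolerant than they are, and if it is strong, less so.

Spend the instrument time on the bottle. Mix it well, dilute three portions separately and chromatograph them against a certified standard. Spike another portion with a known amount to measure recovery. Resolve any poor recovery or disagreement among replicates before going further. Use 50 g/L if the result is within assay uncertainty of it. Otherwise, base the rates on your measurement and give both figures.

*"Will that guarantee that the bees get the rates I intend?"*

No, it settles only the starting strength. You can follow delivery by assaying the spray solutions and multiplying their concentration (g/L) by the deposit (L/ha), though this has not been shown to give better toxicity estimates than a label and a calibrated sprayer. Treat that as optional, and get the bottle assayed before April.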